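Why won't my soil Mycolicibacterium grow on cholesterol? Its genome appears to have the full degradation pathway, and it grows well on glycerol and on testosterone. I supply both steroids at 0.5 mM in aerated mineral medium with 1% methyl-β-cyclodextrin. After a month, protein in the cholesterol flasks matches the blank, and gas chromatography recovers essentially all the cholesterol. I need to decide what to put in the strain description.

Most people would first hunt for a broken gene or try inducing the pathway. Vary delivery before doing either. Some strains need tyloxapol for a steroid and fail with cyclodextrin, and neither solubility nor growth on testosterone predicts what cholesterol requires. The evidence covers few strains, so test yours directly.

Run cholesterol with no carrier, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, checking tolerance on glycerol. Match each condition with an inoculated cholesterol-free control and an uninoculated cholesterol control. Net growth is protein with cholesterol minus protein without it. Removal is 1 − (cholesterol in culture ÷ cholesterol in uninoculated control). Extract whole cultures and check for metabolites.

Reproducible growth plus removal in any one condition establishes sole-carbon use. If all three fail, repeat them with glycerol added, and report any activity there as removal or transformation with extra substrate. If those also fail, write "not detected under the conditions tried" and list them. At that point, induction and missing enzymes deserve a look.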